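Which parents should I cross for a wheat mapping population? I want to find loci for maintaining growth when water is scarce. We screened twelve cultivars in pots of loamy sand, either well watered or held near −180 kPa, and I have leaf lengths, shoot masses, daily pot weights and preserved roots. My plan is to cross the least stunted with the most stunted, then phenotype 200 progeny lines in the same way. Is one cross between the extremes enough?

First establish what those parents differ in, or you could spend years mapping sensitivity to hard soil. Even loosely packed loamy sand can roughly triple in strength, to about 1 MPa, on drying to −200 kPa. Around 0.75 MPa reduces wheat leaf length and tillering with water plentiful. Your progeny screen would carry the same confounding.

Repack spare pots and calibrate resistance against water content with a 2 mm, 30° cone penetrometer, then convert your pot weights into resistance histories. Measure the preserved roots too. At equal nitrate supply, thicker roots in dry pots point to impedance.

Next, grow the candidates in sand columns standing in nutrient solution, with the water table 30 cm down. Put 17 kg on a 14 cm surface disc, using foam dummies for controls. Compare stressed-to-control leaf length ratios between systems. If the same extremes emerge, your cross may mainly segregate for impedance response. Parents that differ under drying but respond alike to loading suit your aim better. Evidence for such matching is indirect and limited to young plants' leaves, so confirm the contrast in drying vermiculite, which barely hardens.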